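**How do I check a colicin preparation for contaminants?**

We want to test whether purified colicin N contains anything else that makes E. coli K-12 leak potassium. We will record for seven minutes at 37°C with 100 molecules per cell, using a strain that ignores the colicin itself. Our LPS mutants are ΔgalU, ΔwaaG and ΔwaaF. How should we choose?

**Best answer**

Your test depends on a disabled response being truly zero, but partial blocks often let enough through to matter. Mouse cells whose damage regulator p53 is restrained by large T protein still induce its targets under severe damage, probably because some p53 gets activated.

Your partial block is ΔgalU, which removes a UDP-glucose supplier and probably leaves some LPS receptor. It responds almost like wild type, so you would condemn a clean preparation.

A supply deletion need not mimic a transferase deletion. Choose ΔwaaF, which prevents core assembly and gives no colicin N efflux. ΔwaaG also works for short runs, although growth assays rank it alongside ΔgalU. Validate your choice by efflux with a trusted batch, requiring it to match untreated cells in three independent runs.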